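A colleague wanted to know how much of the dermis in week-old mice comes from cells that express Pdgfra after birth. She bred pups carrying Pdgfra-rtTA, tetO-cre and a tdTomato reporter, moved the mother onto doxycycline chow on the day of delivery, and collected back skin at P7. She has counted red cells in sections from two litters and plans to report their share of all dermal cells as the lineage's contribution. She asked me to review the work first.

Her counts may understate the contribution. Newborns do not eat chow, and milk probably carries too little doxycycline, so an unlabeled cell could still belong to the lineage. She should dose the pups themselves.

In the next litter, she should keep the mother on ordinary chow until delivery, then give each pup one intraperitoneal injection of doxycycline at 100 mg/kg on P0. With a 10 mg/mL solution in sterile saline, that is 10 µL per gram, given through a 30-gauge or finer needle. The mother then eats 625 mg/kg doxycycline chow until P7, so the label reflects driver activity across the whole week.

The evidence for injecting is thin and comes from lung, and maternal dosing might suffice in skin. She can find out by staining her existing sections and the new ones for PDGFRα, then comparing the fraction of positive cells that are red. Undosed pups of the same genotype should show only rare red cells. I would hold back the estimate until she has made those checks.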